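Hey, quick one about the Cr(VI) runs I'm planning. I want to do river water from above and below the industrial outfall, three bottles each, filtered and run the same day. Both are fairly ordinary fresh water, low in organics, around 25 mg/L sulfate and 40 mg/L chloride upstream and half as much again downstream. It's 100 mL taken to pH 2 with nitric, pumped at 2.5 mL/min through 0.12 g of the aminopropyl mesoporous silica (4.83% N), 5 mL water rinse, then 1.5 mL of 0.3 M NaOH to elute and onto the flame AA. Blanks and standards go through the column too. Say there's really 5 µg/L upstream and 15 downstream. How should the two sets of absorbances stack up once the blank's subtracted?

My first thought is whether the river's anions could crowd chromate off the column. I get about 0.41 mmol of amine sites, against roughly 0.17 milliequivalents of sulfate plus chloride upstream and 0.25 downstream. But the nitric acid supplies about 1 mmol of nitrate to samples and standards alike, so that sets most of the competition. Chloride binds weakly, and hydrogen chromate is preferred over both. Sulfate matters more, but could occupy at most about 13% of sites upstream and 19% downstream. I doubt that difference would shift relative recovery much, and little calcium or magnesium should reach the flame.

I also wonder about elution, since 0.45 mmol of hydroxide barely exceeds the amine content. Any shortfall should affect your column-processed standards similarly, so it threatens sensitivity more than the ratio. I'd check a second eluate portion once, using spiked river water.

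At full recovery, the 67-fold enrichment gives about 0.33 and 1.0 mg/L, both within flame AA's linear range. I expect the downstream absorbances to be about three times the upstream ones, very roughly 0.03 versus 0.01 depending on your instrument, with the sets clearly separated and more relative scatter upstream.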